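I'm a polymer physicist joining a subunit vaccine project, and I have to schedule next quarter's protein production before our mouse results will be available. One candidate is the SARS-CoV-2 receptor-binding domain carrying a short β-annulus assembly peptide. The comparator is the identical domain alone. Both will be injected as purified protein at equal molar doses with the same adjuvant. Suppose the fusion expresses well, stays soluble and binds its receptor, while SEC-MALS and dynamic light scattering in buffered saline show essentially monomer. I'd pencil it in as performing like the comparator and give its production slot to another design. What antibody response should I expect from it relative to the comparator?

What is the peptide meant to do? The β-annulus joins three subunits in a plant virus capsid, and the isolated peptide can assemble into larger shells. Clustered antigen crosslinks B cell receptors and is retained better in lymph nodes. The domain alone is a fairly weak immunogen, so even modest clustering could help.

Is the fusion simply defective? Good expression, solubility and receptor binding argue against a misfolded domain. Could the column have hidden particles? It dilutes the sample and can trap large species. But dynamic light scattering strongly favours large objects, and it agrees. I accept that the protein is monomeric in saline at those concentrations.

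Is that the state a B cell meets? Not necessarily. The protein is next mixed with adjuvant, which may concentrate it on a mineral or droplet surface. It then enters crowded tissue, drains to a lymph node and may be held on cell surfaces. Weak, cooperative association can be invisible below a threshold concentration and substantial under confinement. The comparator passes through the same places but lacks the assembly motif.

Which fraction then counts? Small monomers clear quickly, while clusters are preferentially captured and stimulate B cells more strongly. A minority of the dose could thus drive much of the response. Dilution after injection works against this, so assembly is not assured. The peptide might also add T cell help without assembling, although that depends on the mouse strain.

On balance, I expect a stronger antibody response than the comparator gives, probably including higher neutralising titres. My confidence is moderate on the direction and low on the size. Monomeric behaviour in saline is too weak a basis for assuming equal performance. I would keep its production slot and release it only if the mouse titres show no advantage.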